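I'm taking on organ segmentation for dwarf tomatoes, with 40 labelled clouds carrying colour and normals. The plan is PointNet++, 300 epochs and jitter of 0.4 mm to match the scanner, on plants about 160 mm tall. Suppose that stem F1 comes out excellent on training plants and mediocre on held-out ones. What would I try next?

That would be overfitting despite augmentation, but augmentation whose strength was borrowed from an instrument specification. When examples are few, a barely perceptible disturbance probably leaves their positions easy to remember. Mine amounts to a quarter of a percent of height. I could spend weeks labelling more plants, believing I had already given jitter its chance.

So I'd first turn it up until the organs dissolve. The evidence is modest, but 4-11% of height can bring around 15 points of stem F1 where scanner-sized noise brings almost none.

With plants at unit height and normals already computed, I'd sweep σ through 0, 0.02, 0.04, 0.08 and 0.12, adding new Gaussian noise to training coordinates at each load, without clipping. I'd average several seeds, extend the sweep until stem F1 plateaus, and check that held-out loss doesn't climb during training at the value I choose.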